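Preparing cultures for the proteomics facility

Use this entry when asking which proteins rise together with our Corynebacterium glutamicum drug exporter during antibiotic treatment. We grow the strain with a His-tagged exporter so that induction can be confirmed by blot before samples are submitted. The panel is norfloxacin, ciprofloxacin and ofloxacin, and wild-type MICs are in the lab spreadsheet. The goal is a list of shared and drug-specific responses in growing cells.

1. Measure wild-type, tagged and exporter-knockout MICs together for the entire panel. A tag may weaken protection against just one analogue, making growth arrest look like a drug-specific proteome. Nobody knows how frequent this is, so check each compound.

2. Dilute twofold from double the wild-type MIC down to the knockout's, because the tagged value could lie anywhere between the two strains.

3. Record wild-type/tagged as the loss and tagged/knockout as the protection retained. Repeat one-step differences, which may be noise.

4. Accept a partly weakened strain if it clearly outperforms the knockout on every drug, since it can still report induction. Retag if it nears the knockout or native activity is required.

5. Build pilot dose series from the tagged MICs, as even a quarter of the spreadsheet value may stop growth. Submit samples at doses where growth curves and blots show both growth and induction.

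6. Use the tagged strain for untreated controls and mutant comparisons, so that the tag's cost is not assigned to something else.

7. Check wild-type transcripts before claiming native dose dependence, because impairment can move the induction curve.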